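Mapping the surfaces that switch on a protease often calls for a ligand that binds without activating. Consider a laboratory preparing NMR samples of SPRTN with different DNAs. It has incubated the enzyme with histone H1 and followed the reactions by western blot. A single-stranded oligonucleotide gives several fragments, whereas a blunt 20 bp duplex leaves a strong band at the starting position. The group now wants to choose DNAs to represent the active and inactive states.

Retest both DNAs using H1 with a single Cy5 on a cysteine at its extreme C-terminus before assigning either state. Short blunt duplexes do activate SPRTN, but mainly to remove about 2 kDa from that end. The remainder keeps roughly 90% of its mass and most epitopes, so it can pass for intact protein. The supposedly inactive NMR sample could therefore contain active enzyme. Fragments in the single-strand lane show only that the blot detects deeper cuts.

Remove free dye, then combine 2 µM SPRTN, 1 µM H1 and 2.7 µM DNA in 150 mM NaCl at pH 7.4 and 30°C. Sample over two hours. Run a Tris-Tricine gel with the front retained, and scan entire lanes before staining.

A DNA is activating if any product, however small, accumulates above the no-DNA and no-enzyme controls. Confirm that full-length fluorescence falls correspondingly, and use purified duplex and catalytically inactive SPRTN to check for contaminants. Repeat in the NMR buffer, since activation cannot be assumed to carry across salt concentrations.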